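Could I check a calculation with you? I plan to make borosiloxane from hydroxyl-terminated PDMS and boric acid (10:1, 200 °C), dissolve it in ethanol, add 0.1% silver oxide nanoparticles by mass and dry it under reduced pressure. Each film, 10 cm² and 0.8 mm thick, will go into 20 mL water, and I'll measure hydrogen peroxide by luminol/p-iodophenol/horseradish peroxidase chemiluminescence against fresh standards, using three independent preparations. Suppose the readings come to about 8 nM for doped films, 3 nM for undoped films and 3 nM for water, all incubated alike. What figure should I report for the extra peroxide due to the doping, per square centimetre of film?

Peroxidase uses hydrogen peroxide to oxidise luminol, and p-iodophenol boosts the light enough for nanomolar measurements. Your standards convert that light into the concentration present at sampling, so we need to subtract the right background and multiply by the volume.

The undoped film is the right blank, since it shares the polymer and processing. Could boric acid leaching from the films shift the pH and distort the signal? Both kinds of film would release it, and the undoped one reads the same as water, so there is no sign that it matters here.

The excess is therefore 8 − 3 = 5 nM. In 0.020 L that is 0.1 nmol, or 100 pmol, and dividing by 10 cm² gives 10 pmol/cm². Thickness doesn't enter the calculation.

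Report about 10 pmol of extra hydrogen peroxide per square centimetre of film, as net accumulation over your stated incubation time. Say that the area is the nominal 10 cm², and give the standard deviation of the doped-minus-undoped differences across your three preparations.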